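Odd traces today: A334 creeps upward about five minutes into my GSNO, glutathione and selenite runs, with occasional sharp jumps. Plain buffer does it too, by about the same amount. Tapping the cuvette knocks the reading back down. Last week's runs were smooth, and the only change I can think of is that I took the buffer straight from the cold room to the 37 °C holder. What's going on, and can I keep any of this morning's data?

That's almost certainly bubbles. Cold buffer holds more dissolved air, which comes out on the cuvette walls at 37 °C. Growing bubbles scatter light and cause the creep, then jump or clear when they move or you tap. Seeing it in plain buffer rules out your reaction as the main cause.

Warm the buffer to 37 °C for at least 30 minutes with the cap loose, swirling occasionally, then run a buffer blank for the full assay time. If it's flat, carry on. If it still creeps, degas under vacuum for 10 to 15 minutes and clean the cuvette, since dirt and scratches seed bubbles. Leaving tomorrow's buffer out overnight will shorten the wait.

Keep this morning's data as a rough guide, but repeat anything you need a rate from. The first few minutes may look clean, but the solution was still warming, so those slopes aren't comparable with runs at 37 °C. Subtracting the buffer trace won't rescue the later parts, because bubbles form differently each time. Readings taken just after tapping can still show roughly how much GSNO was lost, provided tapping also returned the blank to zero.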